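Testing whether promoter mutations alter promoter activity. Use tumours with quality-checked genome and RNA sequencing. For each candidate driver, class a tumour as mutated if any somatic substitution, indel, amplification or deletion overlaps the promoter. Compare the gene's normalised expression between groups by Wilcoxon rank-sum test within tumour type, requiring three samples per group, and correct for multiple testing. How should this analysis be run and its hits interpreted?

I start with what this comparison assumes. It works for small promoter changes, such as point mutations, because they can alter transcription while leaving the number of gene copies alone. Here the mutated class also includes amplifications and deletions. In tumours, these usually span tens of kilobases to whole chromosome arms, so one that overlaps a promoter nearly always includes some or all of the gene. Expression then changes through dosage, even if each promoter works exactly as before.

Could that be minor? Recurrent promoter substitutions typically affect a few percent of tumours or fewer, whereas copy number changes at a locus often affect tens of percent. They could easily make up most of my mutated group. One lost copy can roughly halve expression in a pure diploid tumour, and amplification can raise it severalfold, which is at least as large as the effects I'm seeking. Pooling gains with losses could also hide a real effect. Neither expression normalisation nor testing within tumour type removes this.

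I also notice that three samples per group gives little power. Three against three cannot produce an exact two-sided p-value below 0.1. A large unmutated group helps, but the best-powered tests will tend to be those filled with copy number events.

As written, I'd expect the hits to reflect mainly gene dosage, so I wouldn't read them as altered promoter activity. I'd define mutated by substitutions and small indels, then either run the Wilcoxon test among copy-neutral tumours or model expression with gene copy number and purity as covariates within tumour type, before correcting for multiple testing. Amplifications and deletions would be analysed separately, keeping as promoter events only focal ones that spare the gene body. Surviving hits would be candidates for a regulatory effect, best confirmed by allele-specific expression or a reporter assay.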